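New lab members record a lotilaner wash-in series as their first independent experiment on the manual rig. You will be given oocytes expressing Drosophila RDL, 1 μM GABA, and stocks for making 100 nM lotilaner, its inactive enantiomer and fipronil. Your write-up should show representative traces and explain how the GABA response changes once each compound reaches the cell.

1. Confirm that your GABA is around EC10 or lower, because strong activation desensitizes receptors and masks increases.
2. Take an unexposed oocyte and record five 30-second GABA pulses, one each minute. A steady baseline lets you distinguish drug effects from drift.
3. Switch to premixed drug and GABA for two to five more pulses. Do not preincubate, or you will miss first contact.
4. Score each pulse individually as 100 × test / last control, for both peak and end current. Although you might expect a slow antagonist only to reduce current, an allosteric one can first increase it. Expect lotilaner to peak near 130% initially and near 70% thereafter. Averaging hides this.
5. Run the other compounds on fresh cells to check for delivery artifacts. Fipronil should depress the very first response, and the purity-checked enantiomer should change it by no more than about 10%.
6. Measure potency, if needed, on other cells with about 75 seconds of preincubation per concentration and GABA near EC50. That describes established block.

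The overshoot has limited support, so retest it whenever you change the receptor, drug or concentrations.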